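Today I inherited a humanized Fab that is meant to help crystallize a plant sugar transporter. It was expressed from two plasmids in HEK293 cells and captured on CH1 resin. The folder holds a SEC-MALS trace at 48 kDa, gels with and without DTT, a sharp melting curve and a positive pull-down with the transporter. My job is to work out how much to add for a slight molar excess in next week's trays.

Two Fd chains, each VH plus CH1, weigh about the same as one Fd joined to a light chain. That homodimer can also bind CH1 resin, reduce to 25 kDa chains and melt like Fab. BiP usually holds unpaired heavy chain inside the cell, but some humanized sequences self-pair and get out of CHO cells despite co-expressed light chain. How often this happens in HEK293 is unsettled, so I need to look.

The pull-down only tells me that some molecules bind. If the rest are inactive homodimer, mixing by absorbance could leave transporter uncomplexed.

My first move is therefore intact LC-MS without reduction. I'll sum the chain masses for Fd–light, Fd–Fd and light–light, take off 2 Da for each disulfide, adjust for modifications and search for all three.

Should I find just Fab and Fd–Fd, I'll separate the reduced chains and measure a calibrated molar Fd:light ratio, R. The share to discount is (R−1)/(R+1). For crystallization I would rather re-express with extra light-chain plasmid and confirm mass and binding before setting trays.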